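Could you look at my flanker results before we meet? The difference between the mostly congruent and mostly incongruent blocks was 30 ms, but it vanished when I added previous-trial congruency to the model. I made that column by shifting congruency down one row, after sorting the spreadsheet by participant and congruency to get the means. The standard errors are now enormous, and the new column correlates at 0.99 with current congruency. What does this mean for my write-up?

The disappearance is almost certainly an artefact of the sorting, so leave that model out of your write-up. Sorting by congruency put like trials together, so shifting down one row copied current congruency almost everywhere. That explains the 0.99 correlation and enormous standard errors, because the model can't separate two nearly identical predictors.

Go back to the raw files, or sort by participant, block and trial number. Rebuild the column within each participant and block, leaving each block's first trial missing. Do this before removing errors or outliers, and check a dozen rows by eye. The correlation should fall sharply, to around 0.25 if your blocks were 75% and 25% congruent, and near zero within blocks. If trial order can't be recovered, report the block result and say that sequential effects couldn't be tested.

Then drop errors and post-error trials and refit, including congruency by block type and congruency by previous congruency, with participant random effects. If the block interaction shrinks substantially with sensible standard errors, trial-to-trial adjustment accounts for some of it. If it survives, previous congruency alone doesn't explain it, but it needn't reflect sustained control. A distractor can retrieve the response from its last appearance, even several trials back, which can mimic a block effect. This may not hold in your task, so check by adding whether that response matches the current one, also coded before exclusions.

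Your 30 ms result stands for now, provided the sort moved whole rows together. Bring that estimate and the corrected model, both with confidence intervals, to our meeting.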